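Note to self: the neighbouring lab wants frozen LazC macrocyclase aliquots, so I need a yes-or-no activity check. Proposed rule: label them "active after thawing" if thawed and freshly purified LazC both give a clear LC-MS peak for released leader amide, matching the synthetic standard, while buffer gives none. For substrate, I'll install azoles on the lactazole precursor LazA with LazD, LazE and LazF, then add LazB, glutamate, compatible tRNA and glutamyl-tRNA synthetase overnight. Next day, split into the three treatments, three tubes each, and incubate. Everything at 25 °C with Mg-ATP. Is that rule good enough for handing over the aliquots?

Each macrocyclization releases one leader amide, so the peak reports the reaction you care about. Assuming micromolar precursor, even 10% conversion puts around a picomole into an ordinary injection, which should be comfortable for LC-MS. You therefore need only a modest fraction of LazA to become a usable substrate.

That margin matters because substrate preparation is the least certain step. Azole formation and dehydration are interdependent in this pathway, and adding the enzymes in stages may leave a mixture of incompletely modified peptides. However, LazD, LazE and LazF remain in the tube when LazB arrives, so they have the night to work together. LazF supplies the glutamate elimination activity that LazB lacks, and the synthetase recycles the small tRNA pool using glutamate and ATP. Incomplete modification would matter if you needed pure lactazole A, but cyclization of an underdehydrated precursor still demonstrates active LazC. If no usable substrate formed, the fresh enzyme would also give nothing, so you would neither pass nor wrongly blame the frozen stock.

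Could the peak appear without LazC activity? Ordinary proteolysis leaves a carboxylic acid, about one dalton heavier than your amide standard. Breakdown at a dehydroalanine can leave an amide, but it should be slow under mild conditions at 25 °C. The buffer tubes also come from the same overnight mixture, so they would expose that background, along with anything generated by the upstream enzymes.

A long incubation with plenty of enzyme could let a partly damaged aliquot reach the same endpoint as fresh LazC, because substrate would limit both. That would undermine a claim about the percentage of activity retained, but your label makes no such claim. Three tubes per treatment are enough to distinguish a clear peak from none.

The rule is good enough. Run it as written, and hand over the aliquots as "active after thawing" if they pass.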